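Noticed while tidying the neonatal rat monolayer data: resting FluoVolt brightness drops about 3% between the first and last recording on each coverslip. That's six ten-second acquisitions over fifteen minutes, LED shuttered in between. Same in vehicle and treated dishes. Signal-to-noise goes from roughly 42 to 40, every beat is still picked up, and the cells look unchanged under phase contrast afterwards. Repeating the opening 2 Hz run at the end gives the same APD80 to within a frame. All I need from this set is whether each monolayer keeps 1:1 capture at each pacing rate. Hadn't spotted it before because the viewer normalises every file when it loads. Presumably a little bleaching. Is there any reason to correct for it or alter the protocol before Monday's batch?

No, there's nothing to correct, and Monday's protocol can stay as it is. A 3% fall over a minute of total illumination fits mild bleaching, perhaps with a little dye loss, and it's the same in vehicle and treated dishes.

Your readout is whether each stimulus produces an action potential, which depends on timing rather than absolute brightness. At a signal-to-noise ratio of 40, with every beat detected, the drift can't change that call. The unchanged APD80 on the closing 2 Hz run and the normal appearance under phase contrast also give me no reason to suspect light damage.

Keep the same loading and LED settings, carry on shuttering between runs and retain the closing 2 Hz repeat. One line in the notebook about the drift is enough, and then you can get on with scoring capture.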